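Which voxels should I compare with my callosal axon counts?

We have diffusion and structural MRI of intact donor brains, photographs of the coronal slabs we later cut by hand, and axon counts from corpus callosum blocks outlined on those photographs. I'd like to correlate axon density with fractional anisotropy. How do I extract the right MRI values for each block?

Your blocks sit where a whole-slab fit is least trustworthy. During cutting, the fissure changes width and the hemispheres seem to slip past each other, leaving a depth jump.

Align every photograph once per 3D hemisphere mask. End both runs by adjusting sparse control points in all three directions at once, permitting at least 6.5 mm through-plane. Map your outlines through wT_left + (1 − w)T_right, ramping w from one to zero over the midline, and sample anisotropy there. The slipping is inferred, so verify placement against nearby vessels before correlating anything.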